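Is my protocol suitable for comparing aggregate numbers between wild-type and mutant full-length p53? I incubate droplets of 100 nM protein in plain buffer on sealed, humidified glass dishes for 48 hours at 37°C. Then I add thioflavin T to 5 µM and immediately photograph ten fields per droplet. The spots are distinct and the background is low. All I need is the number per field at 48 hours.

Spots like yours arise when dye binds aggregates that already exist and becomes much more fluorescent. Trouble comes when thioflavin T is present while dilute p53 assembles, because as little as 10 µM can inhibit that process. Live experiments therefore use the lowest workable amount, around 1 µM. Your protein spent its 48 hours in plain buffer, so the dye had no opportunity to affect growth. Carry on with 5 µM. Use identical staining times, exposures and thresholds, subtract counts from a dye-only blank, and compare averages across independent droplets.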